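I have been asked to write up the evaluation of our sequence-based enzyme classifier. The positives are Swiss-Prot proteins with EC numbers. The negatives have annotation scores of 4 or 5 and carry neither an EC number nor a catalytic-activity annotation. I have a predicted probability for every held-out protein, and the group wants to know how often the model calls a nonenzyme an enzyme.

First I should grade every negative, with predictions hidden, using names, families, Gene Ontology terms and cautions: enzyme, likely enzyme, supported nonenzyme or uncertain. High annotation scores measure quantity, and catalysis may be recorded outside the fields we filtered on. Perhaps a tenth could be enzymes, though evidence for that figure is thin, so I'll count ours. Then I'll compare mean probability and fraction flagged across grades. Calls concentrated in the enzyme grades suggest label errors. Beside the overall rate, I'll report the rate among supported nonenzymes, with and without uncertain proteins.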